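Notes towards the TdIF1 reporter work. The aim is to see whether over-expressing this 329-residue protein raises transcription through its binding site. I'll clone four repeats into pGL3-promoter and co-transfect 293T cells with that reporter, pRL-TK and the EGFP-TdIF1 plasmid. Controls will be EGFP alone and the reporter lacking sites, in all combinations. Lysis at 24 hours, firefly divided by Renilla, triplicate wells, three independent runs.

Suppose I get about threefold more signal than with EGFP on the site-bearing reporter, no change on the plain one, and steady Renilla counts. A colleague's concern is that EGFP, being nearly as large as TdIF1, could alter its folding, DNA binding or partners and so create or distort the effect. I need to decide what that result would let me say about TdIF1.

The controls show what the increase depends on. EGFP alone sets the baseline, the unchanged plain reporter argues against a general effect on the promoter or luciferase, and steady Renilla means the ratio rose because firefly did.

For the tag to create this pattern, it would have to give the fusion either specificity for these sites or an activating ability that TdIF1 lacks. EGFP has no sequence-specific DNA binding or activation domain, and it folds as a compact, separate unit, so similar size alone is little cause for concern. When a tag does interfere, it usually weakens folding, binding or partner contacts. That would matter if I saw nothing, but it is a poor explanation for a site-dependent gain. The exact fold change belongs to this construct and expression level in any case.

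If it holds across the three runs, I can say that over-expressed TdIF1, as an EGFP fusion, raises reporter transcription about threefold through its binding site in 293T cells.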